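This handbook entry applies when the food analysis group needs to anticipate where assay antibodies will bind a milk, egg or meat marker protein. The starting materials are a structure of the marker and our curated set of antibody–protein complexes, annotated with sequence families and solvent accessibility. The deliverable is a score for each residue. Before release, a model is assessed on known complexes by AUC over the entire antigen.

Analysts commonly compare epitopes with exposed residues only, intending to account for burial later. This weakens a predictor assessed on whole proteins. Much of the useful signal lies in how surface composition differs from core composition, and a later exposure term restores it incompletely.

1. Split the complexes by homology and do all fitting within training folds, so that relatives cannot leak answers.
2. Call residues within 4 Å of the antibody epitope. Use all remaining antigen residues as background, with no filtering or matching by accessibility. This is the most important step, because it preserves the core contrast.
3. Down-weight redundant sequences and add pseudocounts to steady the frequencies. Calculate L(a) = log[p_epitope(a)/p_background(a)].
4. Prepare biological assemblies without antibody, since an isolated chain makes subunit interfaces look available.
5. For each residue, add up L within Cα distance k using weights 1 − 0.8d/k, where d is the distance. Scan 4 to 28 Å. Wide radii, around 22 Å, tend to suit this regional signal. Sequence smoothing is unnecessary.
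6. Tune α in (1 − α) × sum + α × exposure. Begin with the negated neighbour count in the side-chain half-sphere, which overlaps relatively little with the sum. Judge alternatives in combination, and expect only about 0.01 extra AUC.
7. Exclude the antigen's other known epitopes from the test negatives, because they are real binding sites.
8. Compare sum, exposure and blend on the same folds. Compute AUC per antigen, average within families and pair by family, so that large families do not dominate. Accept a filtered table only if it wins here.
9. Inspect confident false positives for absent subunits, glycans or membrane, which may block binding.

Do not report L as pure antibody preference. For jobs that rank only exposed residues, the best background is unsettled, so test both tables with surface-only AUC.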